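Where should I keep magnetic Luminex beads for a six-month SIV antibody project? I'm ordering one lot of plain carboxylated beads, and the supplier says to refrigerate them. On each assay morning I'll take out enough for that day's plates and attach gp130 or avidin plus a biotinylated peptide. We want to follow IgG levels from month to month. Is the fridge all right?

Yes. Storage becomes a concern when beads already carrying HIV or SIV antigens sit at 4°C for weeks. Their signals can then move up or down, especially with biotinylated antigens, and single-use frozen aliquots are worth testing.

Your beads will spend those six months uncoupled, and each coated portion will be used on the day you make it. Refrigeration is fine for both. Keep the stock in the fridge as the supplier directs, run your usual control serum with each coupling, and go ahead.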